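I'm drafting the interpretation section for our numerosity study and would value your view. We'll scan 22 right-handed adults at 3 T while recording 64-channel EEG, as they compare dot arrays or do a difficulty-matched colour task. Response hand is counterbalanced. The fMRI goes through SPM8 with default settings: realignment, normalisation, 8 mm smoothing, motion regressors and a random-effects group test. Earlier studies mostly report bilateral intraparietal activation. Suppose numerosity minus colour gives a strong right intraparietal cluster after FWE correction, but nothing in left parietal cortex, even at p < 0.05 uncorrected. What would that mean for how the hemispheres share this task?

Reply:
The tempting interpretation is that the right hemisphere carries the task, but a complete blank on the left would be surprising. With 22 people and a usually bilateral response, even a modest left-sided effect would probably leave some trace at p < 0.05 uncorrected.

Motor demands are a poor explanation, since response hand is counterbalanced. Practice or adaptation could shrink the contrast over the session, but would hardly erase it on one side while leaving the other strong. The colour task might recruit left parietal cortex as much as numerosity does. That remains possible, and it limits any claim to a difference between tasks, but it presumes those voxels were actually tested.

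With your setup, they may not have been. By default, SPM8 keeps a voxel only if its intensity exceeds 80% of the global mean in every volume, and the group analysis keeps only voxels present in every participant. EEG electrodes and bundled leads can locally reduce image intensity, sometimes asymmetrically, and parietal cortex lies close beneath them. A marginal region need only dip below the cutoff briefly, as one person's head settles or shifts, to vanish from the whole group's map. Motion regressors cannot restore it, and relaxing the statistical threshold reveals nothing there. On the usual anatomical overlay, it looks just like inactive cortex.

Before writing about hemispheres, overlay the group mask.img on the left intraparietal sulcus. If there is a hole, find the responsible participants and, provided usable signal remains, re-estimate with a lower masking threshold and an explicit brain mask. Once coverage is established, compare contrast estimates directly between independently defined left and right intraparietal regions, because significance on only one side does not establish a difference.

Masking is a real risk, though I cannot say it is the likeliest cause. For now I would draft the result as right intraparietal involvement, with the left contribution unresolved, reserving a right-hemisphere bias for when that comparison supports it.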